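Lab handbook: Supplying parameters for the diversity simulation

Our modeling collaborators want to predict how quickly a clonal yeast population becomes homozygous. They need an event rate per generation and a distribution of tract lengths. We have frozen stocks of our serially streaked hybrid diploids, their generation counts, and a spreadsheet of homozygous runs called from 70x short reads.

Dividing all runs by total generations lets miscalls inflate the rate and shorten the length distribution.

1. Require ten SNPs per run before merging, because shorter runs can be artifacts even at 70x.
2. Sequence four-spore tetrads from several lines, because only real tracts segregate 4:0.
3. Reset the cutoff to the lowest count at and above which none fails, because ten is only a starting estimate.
4. Calculate both parameters from accepted tracts and state the cutoff, because the model will lack real short events.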